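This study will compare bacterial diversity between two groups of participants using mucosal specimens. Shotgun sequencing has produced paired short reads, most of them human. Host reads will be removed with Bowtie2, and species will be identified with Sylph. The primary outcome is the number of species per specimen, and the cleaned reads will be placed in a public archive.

We will treat filter stringency as a major determinant of the primary outcome. Sensitive local filtering can lower richness by roughly two-thirds, even after earlier cleaning. Viral simulations and Bray-Curtis comparisons will not count as validation, because both can look reassuring while rare species disappear.

1. Input reads will remain under controlled access.
2. Every specimen will be filtered against T2-series human assembly T2T-CHM13 in two ways: default end-to-end alignment, and `--very-sensitive-local` with mates unpaired. A pair will be kept only if both mates survive.
3. Both versions will receive identical Sylph profiling. Our central check will be each specimen's fractional loss, 1 − (sensitive count / default count). We will also compare Shannon diversity and evenness.
4. A mixed model, with filter as a fixed effect and specimen as a random effect, will identify consistently depleted species.
5. We will compare estimated average nucleotide identity for surviving species. A fall hints at removal of bacterial reads, and a rise hints at removal of human interference. This is only a heuristic. We will examine several species, as limited evidence suggests that low-GC genomes suffer more.
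6. For important lost species, discarded reads will be aligned to both bacterial and human genomes. Full-length matches spread across the bacterial genome will suggest real loss, while better human matches will suggest a false call.
7. The group comparison will be reported under each filter, with neither count assumed correct. Only identically filtered specimens will be compared, and any public data will be reprocessed.
8. We will archive the sensitive version, because default GRCh38 filtering can leave enough human reads to reveal sex. Finding nothing on repeating the same alignment will not be taken as proof of anonymity.

The expected loss rests on nasal data and one profiler, so step 3 will establish its size in our material.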